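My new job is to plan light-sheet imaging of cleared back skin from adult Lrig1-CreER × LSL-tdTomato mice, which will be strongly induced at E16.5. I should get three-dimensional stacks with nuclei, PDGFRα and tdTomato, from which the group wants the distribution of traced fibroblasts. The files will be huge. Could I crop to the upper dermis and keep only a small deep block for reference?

This trace extends into the adult dermal sheath, reticular fibroblasts and occasional Sca1+ cells in the fat. Cropping would discard real label, and my reference block would contain some. I need about three never-induced mice instead, matched for genotype, age and hair cycle stage, and cleared alike. For each animal I'll segment every compartment, separating sheath from reticular dermis, and divide tdTomato+ PDGFRα+ cells by all PDGFRα+ cells. Only what exceeds the controls counts as induced. I'll book enough storage for full-depth stacks of both groups.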